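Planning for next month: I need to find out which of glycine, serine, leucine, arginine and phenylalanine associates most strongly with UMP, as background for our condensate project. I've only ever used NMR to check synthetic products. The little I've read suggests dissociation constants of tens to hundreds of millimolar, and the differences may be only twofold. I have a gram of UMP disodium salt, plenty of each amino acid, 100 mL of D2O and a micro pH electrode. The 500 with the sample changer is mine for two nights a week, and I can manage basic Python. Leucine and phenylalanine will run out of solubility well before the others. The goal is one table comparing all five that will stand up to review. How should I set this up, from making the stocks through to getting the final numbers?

Hold UMP at 1 mM, vary each amino acid in separate tubes, and fit the UMP proton shifts. Pilot arginine and glycine first, because binding this weak may yield only limits for some entries.

- Make one diluent containing 1 mM UMP, 0.1 mM DSS and 10 mM phosphate in 10% D2O, which leaves ample D2O for repeats. Allow for water in the UMP salt.
- Prepare amino acid stocks with those same final concentrations of everything else, aiming for 1 M glycine, serine and arginine hydrochloride, and 120 mM leucine and phenylalanine.
- Adjust everything to pH 7.5, then mix stock and diluent to give twelve 600 µL samples, including zero, spaced about 1.6-fold. Match each tube within 0.05 pH units, since UMP protonation mimics binding.
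- Run a sodium chloride series to 1 M as arginine's salt control. Check DSS against a capillary reference in the strongest samples, since it can shift too.
- Acquire at 298 K with five minutes' equilibration, water suppression and 64 scans. Ask the facility manager for an automation template. At 15 minutes per tube, three independently prepared sets with controls take about five nights.

Follow H6 near 8.1 ppm, plus H5 and H1′ near 6 ppm where resolved. With SciPy, fit shift change = limiting change × c/(Kd + c), where c is amino acid concentration. Fit each proton separately first, since they can disagree enough to reverse a twofold difference. If they agree, or the outliers have small or nearly linear shifts, share Kd across protons. If large, saturating shifts conflict, report each separately. Then refit over a grid of fixed Kd values. If the fit never worsens at high Kd, report a lower limit.

Leucine and phenylalanine will reach only about half saturation if Kd is 100 mM, so they are especially vulnerable. Don't rank by shift size or initial slope, because phenylalanine's ring current exaggerates both. For those two, try the reverse titration, allowing for UMP self-stacking.

Tabulate apparent Kd, its 95% interval across replicates, per-proton spread, maximum concentration and saturation reached. Claim an order only if it survives dropping each proton in turn. Report unresolved differences as ties, and show arginine with and without salt correction. Shared fits aren't validated for amino acids binding nucleotides, so confirm any ranking your project depends on with another technique.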